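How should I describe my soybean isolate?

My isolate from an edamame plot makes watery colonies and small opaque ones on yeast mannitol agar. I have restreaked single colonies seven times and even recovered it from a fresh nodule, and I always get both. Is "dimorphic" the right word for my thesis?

Restreaking and plant passage are the standard checks, but two tightly associated organisms can pass both together. Write "purity unresolved" for now. Put one colony in buffer with sodium deoxycholate and vortex flat out for five minutes. The evidence for this is thin, so try several low concentrations plus plain buffer, and make sure both types survive. Plate dilutions, allow at least a week, then regrow and fingerprint several colonies of each type. True-breeding, genetically different lines are separate strains. Save "dimorphic" for genetically matching types, especially if both return after dispersal.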